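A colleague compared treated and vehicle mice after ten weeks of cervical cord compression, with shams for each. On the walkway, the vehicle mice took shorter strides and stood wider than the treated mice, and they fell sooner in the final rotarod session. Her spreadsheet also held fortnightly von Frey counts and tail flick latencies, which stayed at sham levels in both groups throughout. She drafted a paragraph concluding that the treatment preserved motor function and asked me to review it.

Keep the conclusion, and report stride length and stance width as motor outcomes. Compare each compressed group with its matched shams, use the mouse as the unit of analysis, and give the treatment effect with its confidence interval.

Gait can mislead after cord compression when a treatment also changes pain sensitivity. A mouse with sensitive paws may guard them by taking short, wide steps, so a group with good motor capacity can look like the weaker one. In that situation, the ranking should come from swimming, which unloads the paws, and from rotarod testing held back until the endpoint.

Her sensory records show that this does not apply. Responses to both touch and heat stayed at sham levels for the whole experiment, so there is no difference in sensitivity to explain the difference in walking. The rotarod also puts the groups in the same order as the walkway. She should add a sentence reporting the sensory results, and the paragraph can then go ahead without further experiments.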